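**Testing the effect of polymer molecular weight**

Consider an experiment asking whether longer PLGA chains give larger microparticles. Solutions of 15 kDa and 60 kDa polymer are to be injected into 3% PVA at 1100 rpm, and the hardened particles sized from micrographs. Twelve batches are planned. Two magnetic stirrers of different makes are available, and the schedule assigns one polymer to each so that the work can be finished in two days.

This schedule would make molecular weight inseparable from the apparatus. Droplet breakup depends on the agitation in the bath, which an rpm setting does not fully specify. A change of stirrer alone can alter mean diameter by approximately one third, either creating an apparent polymer effect or concealing a true one. Good repeatability does not exclude this, since the bias recurs in every batch. Estimating how large a speed error would be needed does not exclude it either.

The simplest remedy is to use one stirrer throughout. If time demands two, make three batches of each polymer on each stirrer, which still totals twelve. Hold the vessel, bar and needle constant. With each batch as one observation, fit:

log(mean diameter) = polymer + stirrer + polymer × stirrer

Check that the polymer effect is present within each stirrer, and report it separately if its magnitude differs. Stirrer bias has not been widely characterized, so no make can be assumed to give larger particles. This design measures the bias for the pair actually used.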